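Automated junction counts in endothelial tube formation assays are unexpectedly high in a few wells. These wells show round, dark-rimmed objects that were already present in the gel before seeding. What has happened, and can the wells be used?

Those are almost certainly air bubbles trapped when the gel was dispensed. The software traces their rims as tubes, adding false loops and junctions, as the skeleton overlay should confirm.

You can use wells with a few isolated bubbles. Mask each bubble with a margin, discard junctions at the mask edge, and normalise to the remaining area. Exclude wells where bubbles are widespread or cells have gathered around them, because the network itself is altered. Apply one rule blind to treatment, and repeat any condition left with fewer than about three wells.

Next time, thaw the matrix overnight on ice, use chilled tips and reverse pipette. Before gelling, pop bubbles with a fine needle or spin the plate at 300 g for 10 minutes at 4°C.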